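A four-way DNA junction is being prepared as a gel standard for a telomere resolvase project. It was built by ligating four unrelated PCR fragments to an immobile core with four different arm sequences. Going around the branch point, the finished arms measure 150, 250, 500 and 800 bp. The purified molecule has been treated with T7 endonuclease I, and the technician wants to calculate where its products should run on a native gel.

Product size follows from how many strands are cut. Cutting all four at the branch would free each arm. That pattern dominates for junctions made by hyperactive TelA at perfect inverted repeats, and central asymmetry does not reliably prevent it. This standard has unrelated sequences throughout its arms, so the ordinary two-strand derivation holds.

Label the arms A, B, C and D in circular order. Each strand runs inward along one arm and outward along its neighbour, so the four strands link AB, BC, CD and DA.

Cutting the opposing strands BC and DA leaves the AB and CD links intact. The products are nicked duplexes measuring A + B = 400 bp and C + D = 1,300 bp.

Cutting AB and CD instead leaves B + C = 750 bp and D + A = 950 bp.

Both pairs total 1,700 bp, as conservation of DNA requires. Nicked duplexes migrate close to their ordinary lengths on native agarose, so mark these four positions and compare the digest with untreated junction.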